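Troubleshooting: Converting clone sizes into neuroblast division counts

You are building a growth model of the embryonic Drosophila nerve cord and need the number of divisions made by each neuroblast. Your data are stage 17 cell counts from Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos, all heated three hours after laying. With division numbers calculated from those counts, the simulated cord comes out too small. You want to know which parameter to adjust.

**Likely cause:** The inputs omit both lineages and cells. Color switching seems to follow delamination, and often the neuroblast's first division. An early pulse thus poorly samples late lineages, roughly a fifth of the total, and frequently skips first-born neurons in the others.

**Remedy:** Repair the sampling before refitting.

1. Split one-hour egg collections, kept at 25°C, into two groups. Pulse one at stages 5–8 (2.5–3.5 hours) and the other at stage 11 (6–7 hours), initially for 28 minutes at 37°C.
2. Count early lineages in the first group. Use the second for NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Avoid pooling sizes, because late pulses capture only the ends of early lineages.
3. Enter counts as lower bounds and unrecovered lineages as missing data. Obtain full sizes by applying DiI to single neuroectodermal cells.

**Check:** The switching time is deduced from recovered clones, so compare your own groups lineage by lineage and consult dye-labeled references. If a lineage remains rare, pulse nearer its delamination.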